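Dear student,

Hold a stained biofilm well up to the light and you may see a purple ring at the waterline and a separate film on the floor. Oxygen-free respiration can thicken mainly the floor film. Dissolve both together, though, and a heavy ring can leave the total looking almost unchanged.

Or picture a neuron that, during alternating-current stimulation, fires at two moments half a cycle apart. Its timing is precise, but averaging sets one burst against the other and gives a score near zero. Both investigators need to see the pieces before combining them. That brings me to your project.

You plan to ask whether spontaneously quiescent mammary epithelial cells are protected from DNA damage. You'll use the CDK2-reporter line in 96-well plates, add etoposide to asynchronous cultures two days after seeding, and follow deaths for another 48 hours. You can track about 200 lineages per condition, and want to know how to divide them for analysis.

Ask whether any group you draw could hold two different responses, since their average will misdescribe both. Your initially cycling cells will. The damage drives many into quiescence, and their better survival covers for those that keep cycling, as the ring covers for the floor. You would see too small a gap and could reject real protection. Yours is dilution, without the neuron's cancellation, and the pieces are distinguished by their histories, so you must collect those as you go.

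Don't stop at a label assigned before dosing. Record the reporter every 12 minutes, from the previous day to the end, and follow the descendants. Set thresholds using untreated traces, and decide beforehand how to handle sisters that disagree. Then analyse three classes separately: quiescent at dosing, converted afterwards, and cycling throughout. Don't count a dying cell's final drop as conversion. Report each class's share and survival beside the two-group result. Include p21 knockouts too, with drug and vehicle, since they lack spontaneous quiescence. If it protects, they should survive etoposide worse than wild type, by more than any difference in vehicle.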